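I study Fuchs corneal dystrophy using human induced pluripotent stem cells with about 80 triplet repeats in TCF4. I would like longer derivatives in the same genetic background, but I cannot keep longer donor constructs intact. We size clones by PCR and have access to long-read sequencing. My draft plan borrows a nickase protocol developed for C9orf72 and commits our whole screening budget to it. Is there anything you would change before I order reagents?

Run a pilot that includes wild-type Cas9 before committing that budget. Success with nicks at C9orf72 does not carry over reliably to other motifs. In mouse ES cells, TCF4 and FXN repeats can expand after a neighboring double-strand break, whereas nicking may produce nothing. Evidence is sparse, laboratories disagree, and human cells could differ, so test this directly.

Design a guide cutting unique DNA about 15 bp outside the repeat. Set up nuclease, nickase and untreated arms. As a starting dose, electroporate two million cells with 120 pmol of protein precomplexed with 230 pmol of guide. Omit donor and selection, and clone under your normal culture conditions.

For an expansion frequency p, screening ln(0.05)/ln(1−p) clones gives a 95% chance of finding at least one. That means about 100 per arm at 3%, or 300 at 1%.

Compare PCR products with the parent's, treating a vanished allele as a possible primer-site deletion. Confirm gains by long reads, inspect both flanks, and retain cut siblings of unchanged length. Then scale up whichever treatment works.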